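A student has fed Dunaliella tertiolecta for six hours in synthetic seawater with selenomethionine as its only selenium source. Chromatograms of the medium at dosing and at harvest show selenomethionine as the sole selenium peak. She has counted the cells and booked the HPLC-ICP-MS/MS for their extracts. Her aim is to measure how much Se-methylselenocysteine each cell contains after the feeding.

Most people would spin the cells down and rinse them in cold isotonic saline, and tracing the signal shows that this is right here.

For any compound, the amount in an extract is the sum of three contributions:

Extracted amount = internal amount + medium concentration × trapped volume + amount adsorbed from the medium.

The last term causes trouble in selenite-grown cultures. Selenite can stay on cell surfaces through saline rinses and be counted as internal, which is why those cultures need three centrifugal washes with 25 mM phosphate.

This culture received only selenomethionine, and no selenite appeared during the incubation. Her target, Se-methylselenocysteine, is also undetectable in the medium. Both external terms are therefore negligible for that peak, and the extracted amount reflects what came from the cells. Phosphate would have no selenite to displace.

She should centrifuge cold, rinse with saline matched to the medium, freeze promptly and extract as usual. Dividing the calibrated amount, corrected for recovery, by the number of cells extracted gives her answer.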